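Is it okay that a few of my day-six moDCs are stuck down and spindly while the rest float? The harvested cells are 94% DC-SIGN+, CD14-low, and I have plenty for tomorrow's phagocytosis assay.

Yes, that's normal. Day-six moDC cultures usually contain a few adherent, spindly cells, and a harvest that is 94% DC-SIGN+ and CD14-low is just what you want. Since you have plenty, leave the stuck ones behind, as they may be more macrophage-like.

For tomorrow's assay:

1. Keep the cells in GM-CSF and IL-4 overnight and pipette gently, because rough handling can mature them and reduce uptake.
2. Run a matched control on ice or with cytochalasin D alongside your 37°C samples to distinguish surface binding from internalization.
3. If you're reading by flow, collect with cold PBS containing 2 mM EDTA, since moDCs often stick down after taking up particles.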